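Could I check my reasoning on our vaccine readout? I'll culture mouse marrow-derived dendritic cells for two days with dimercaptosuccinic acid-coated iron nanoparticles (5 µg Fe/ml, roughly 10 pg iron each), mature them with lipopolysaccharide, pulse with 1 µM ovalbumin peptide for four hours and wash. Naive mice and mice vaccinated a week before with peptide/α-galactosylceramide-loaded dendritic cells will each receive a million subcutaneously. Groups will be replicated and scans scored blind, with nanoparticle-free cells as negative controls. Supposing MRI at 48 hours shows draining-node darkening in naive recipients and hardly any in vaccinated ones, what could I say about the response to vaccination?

The iron shortens T2 wherever it ends up, so a dark node tells you that label has arrived. With washed, matured dendritic cells, that mostly means live cells have migrated through the lymphatics. You're injecting roughly 10 µg of iron, and if a few percent of the cells make the trip, a few hundred nanograms will collect in a very small volume. Your naive group would show that this preparation can migrate and be detected.

Now, what changes after vaccination? Assuming this is the class I peptide SIINFEKL, dendritic cells carrying it with α-galactosylceramide recruit NKT help and prime cytotoxic CD8 T cells, which should be near their peak at a week. Your labelled cells display the same peptide, so they are targets, and killing them in the skin would keep their iron from reaching the node.

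I do wonder about the iron outlasting the cells, since host phagocytes could collect it from the dead ones and carry it onward. But that would darken the vaccinated nodes and shrink the difference. It can't explain nodes that stay bright, so it doesn't threaten the result you describe.

So you could say that vaccination induced a response that sharply reduces delivery of peptide-bearing dendritic cells to the draining node, most likely through cytotoxic T cells killing them before they arrive. That is a useful, noninvasive functional readout of the vaccine. The scan measures arrival, so I wouldn't convert the signal difference into a percentage killed. If you want to state peptide specificity as demonstrated, include labelled but unpulsed cells in vaccinated mice, which should still darken the node. For the comparison you've planned, I'd report the loss of darkening as evidence that the vaccine took, consistent with an effective cytotoxic response.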